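A drop of concentrated phage leaves a cloudy patch on a bacterial lawn, but dilutions give no plaques, the small clearings that signal infection. I read that some such bacteria nevertheless produce new phage in broth. A plaque requires successive infections spreading through agar, beyond replication itself.

In the late chick tailbud, the usual marker gene for retinoic acid, RARβ, stains weakly although signalling is active. A second marker, Crabp2, reveals the activity, perhaps because it answers to different receptors. In each case the activity is real, but one chosen consequence fails to follow.

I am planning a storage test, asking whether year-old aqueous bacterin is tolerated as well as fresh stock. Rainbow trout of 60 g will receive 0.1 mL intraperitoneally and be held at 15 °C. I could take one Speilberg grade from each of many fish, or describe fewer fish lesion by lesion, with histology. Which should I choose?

The single grade also hangs on one consequence, so it will miss reactions that take another course. Adhesions are my plaques, or my RARβ. If neither stock produces them, I could declare the two equivalent even if the old one causes much more pigment.

I'll go lesion by lesion. Plain bacterin can pigment trout without causing adhesions, and Speilberg has no place for pigment until grades 5–6. At three and ten weeks I'll score each separately from 0 to 3, including buffer-injected and uninjected fish. Swapping one marker won't suffice here, because fluid and fibrin escape these scores too. I'll therefore log distension and fluid, stain the injection site and organs with martius scarlet blue, and compare the stocks on every finding at each date.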